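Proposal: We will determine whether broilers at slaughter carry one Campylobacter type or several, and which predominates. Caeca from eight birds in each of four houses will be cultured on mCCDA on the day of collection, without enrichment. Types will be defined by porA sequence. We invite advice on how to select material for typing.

Review: The undecided step will make a part speak for the whole. If inclusion depends on position or appearance, and these vary with the property measured, the estimate is skewed before measurement begins. Retinal mounts give inflated cell densities for this reason, since dissection removes the margin where cells are fewest.

Here the customary choice, separate colonies, would omit the crowded areas and probably any types that tend to spread into them. You could wrongly report single-type colonisation.

Please do not base either aim on picks. Dozens can agree while missing a co-dominant type on that very plate, and the type they agree on can account for only about 20% of direct reads.

Specify deep porA amplicon sequencing of two preparations per bird: a frozen, bead-beaten portion of mixed contents, and a sweep of all plate growth. Remove chimeras, sequences with stop codons and variants with ten or fewer reads overall. Then judge predominance from the direct reads, and use the sweep to establish which types are culturable.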